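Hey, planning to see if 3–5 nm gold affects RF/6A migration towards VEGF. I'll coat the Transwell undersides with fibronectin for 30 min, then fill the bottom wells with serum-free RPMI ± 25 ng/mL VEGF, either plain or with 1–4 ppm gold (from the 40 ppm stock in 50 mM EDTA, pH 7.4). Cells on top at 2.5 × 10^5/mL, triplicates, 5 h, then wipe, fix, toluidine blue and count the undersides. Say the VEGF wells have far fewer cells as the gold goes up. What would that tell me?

The obvious reading would be that gold blocks migration towards VEGF in a dose-dependent way. But cells have to grip the fibronectin to cross and stay on the underside, so anything that weakens attachment would give the same counts. The particles might conceivably do that, though a few ppm added after coating is a fairly weak suspect. The EDTA they come in is a much stronger one.

Going from 40 ppm to 1–4 ppm is only a 40-fold to 10-fold dilution, so your wells will contain 1.25–5 mM EDTA, rising in step with the gold. RPMI has roughly 0.4 mM calcium and 0.4 mM magnesium. Even your lowest dose has enough EDTA to chelate essentially all of both, and mixing with the small upper volume won't rescue the higher doses. Integrins need divalent cations to bind fibronectin, and these are the sorts of EDTA concentrations we use to lift cells off plastic. Over five hours, I'd expect cells to round up, migrate poorly and fall off the underside, even if the gold did nothing.

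Your wells without VEGF would probably drop too, which would flag a general problem, but they couldn't separate gold from EDTA. Nor would an EDTA-matched control be enough by itself, because if the vehicle abolishes migration, there is nothing left for gold to inhibit.

I'd exchange the particles into an EDTA-free buffer by dialysis or centrifugal filtration, then check the gold concentration and that they stay dispersed in RPMI. Use the final filtrate or dialysate as a matched vehicle, and run a short fibronectin attachment and viability test alongside.

As it stands, fewer cells would most likely reflect chelation and lost adhesion, and wouldn't tell you whether gold affects the VEGF response. Get the EDTA out before you run it.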